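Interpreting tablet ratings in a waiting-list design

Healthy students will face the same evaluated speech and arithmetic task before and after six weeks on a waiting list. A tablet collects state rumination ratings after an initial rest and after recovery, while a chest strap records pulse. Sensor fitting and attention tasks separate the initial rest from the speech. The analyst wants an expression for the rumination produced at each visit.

Let A be rumination at initial rest, B immediately before stress, and C after recovery. Then C − A = (B − A) + (C − B). An early fall can therefore cancel or outweigh a later rise.

On repetition, reliable increases over A can virtually disappear, and about a third of high ruminators may finish reliably below it. Pulse can rise regardless and measures neither term.

So collect B, and inspect C − A and C − B at each visit before inferring failure or reversal. Retain A because it follows rest, like C. Cancellation remains unconfirmed for second visits alone.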